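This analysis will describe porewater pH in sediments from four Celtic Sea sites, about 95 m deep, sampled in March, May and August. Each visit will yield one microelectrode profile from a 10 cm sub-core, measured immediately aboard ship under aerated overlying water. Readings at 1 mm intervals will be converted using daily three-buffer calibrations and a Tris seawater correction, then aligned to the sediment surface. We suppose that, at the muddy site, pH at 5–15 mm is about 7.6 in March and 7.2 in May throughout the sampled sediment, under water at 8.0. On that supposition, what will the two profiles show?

If these profiles misled me despite good calibrations, I would first suspect where the electrode landed, since buffers cannot reveal a burrow or an organic-rich patch. That patch would have to shift pH by about 0.4 over a centimetre to erase the difference. Here, though, the values are supposed to hold throughout the sampled sediment, so another insertion would give the same contrast. Patchiness would matter when inferring a site-wide seasonal change from real single profiles, but it doesn't alter this prediction.

I would next suspect changes after recovery, as aeration and warming can alter carbon dioxide levels. Diffusion over a centimetre takes roughly a day, however, so immediate profiling should largely preserve pH at 5–15 mm. Modest warming would shift it by only hundredths, and a millimetre of surface misalignment would barely affect that interval.

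I therefore expect both profiles to read about 8.0 in the overlying water and fall across the interface and upper few millimetres. At 5–15 mm, March will sit near 7.6 and May near 7.2. May will show the larger drop, about 0.8 units against 0.4, corresponding to roughly 2.5 times March's hydrogen ion concentration at that depth.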